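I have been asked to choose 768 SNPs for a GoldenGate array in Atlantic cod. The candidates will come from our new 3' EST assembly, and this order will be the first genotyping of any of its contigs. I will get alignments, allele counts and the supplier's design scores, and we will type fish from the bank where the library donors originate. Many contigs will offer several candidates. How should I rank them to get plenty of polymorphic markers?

Is there anything to consider beyond the reads and the scores? There would be on a follow-up array. With cod EST SNPs on GoldenGate, a contig that has already given a monomorphic result yields a marker from a second SNP only about a third of the time, whereas failed and untried contigs manage about half. Whether that comes from shared misleading reads or simply shallow contigs is unresolved, but either way I would put the monomorphic ones last.

Here, though, none of the contigs has ever been assayed. They are all untried, so there are no earlier outcomes to sort by. Read support and design score are the right basis for choosing, and my job is the ordinary one.

First, I will tabulate depth and minor-allele read count at each site, keeping those with at least four reads and a minor allele frequency above 25%. One variant read out of four is exactly 25%, so it will not pass.

Second, I will submit the survivors with their flanking sequence for scoring, and remove those that the supplier rates as unsuitable.

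Third, I will take the best candidate on each contig, favouring good support for both alleles and a high design score. That spreads the array over as many genes as possible.

Fourth, I will rank those candidates on the same measures and take the top 768. At roughly two assays per marker, I can tell the group to expect somewhere near 380 markers. If anyone wants to swap in genes hand-picked by annotation, I will allow nearer four assays per marker for those slots and lower the forecast.

Finally, I will keep the contig identifier beside each assay in the order sheet, so that genotypes can be traced to their alignments. I will start filtering as soon as the files arrive and order by read support and design score.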